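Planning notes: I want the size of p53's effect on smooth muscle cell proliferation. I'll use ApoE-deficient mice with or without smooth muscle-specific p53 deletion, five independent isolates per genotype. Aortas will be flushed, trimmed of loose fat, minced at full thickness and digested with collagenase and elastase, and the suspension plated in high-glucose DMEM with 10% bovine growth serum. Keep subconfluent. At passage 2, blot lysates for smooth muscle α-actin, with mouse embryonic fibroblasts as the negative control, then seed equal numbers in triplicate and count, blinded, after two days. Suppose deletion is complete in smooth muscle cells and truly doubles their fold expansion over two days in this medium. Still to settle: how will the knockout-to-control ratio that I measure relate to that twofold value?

Mincing at full thickness leaves the adventitia in the digest. Macrophages should mostly fade with passage, but adventitial fibroblasts thrive in 10% serum and could form a large share by passage 2. The blot will not reveal this, because smooth muscle cells supply a band even in a mixed culture, and cultured fibroblasts often switch on α-actin themselves.

These fibroblasts should retain p53 in both genotypes, so sharing the contamination does not cancel it. They add unaffected cells to both counts and pull the ratio towards one. As a rough illustration, if half the seeded cells are fibroblasts growing like control smooth muscle cells, I would measure 1.5. At three-quarters, I would measure 1.25. Five isolates will simply repeat this bias.

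I should therefore expect less than twofold, by an amount that depends on purity. I will strip the adventitia after a brief predigestion, digest only the media, and check each isolate cell by cell for smooth muscle myosin heavy chain or a lineage reporter before counting.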